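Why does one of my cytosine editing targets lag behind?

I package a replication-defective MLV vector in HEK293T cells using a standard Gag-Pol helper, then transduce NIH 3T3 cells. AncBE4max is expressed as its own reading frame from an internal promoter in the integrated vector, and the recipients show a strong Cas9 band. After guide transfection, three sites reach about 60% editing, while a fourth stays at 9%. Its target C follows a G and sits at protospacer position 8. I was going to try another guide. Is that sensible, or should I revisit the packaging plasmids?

Try the other guide. Packaging would deserve suspicion if you were delivering ready-made editor protein fused to Gag. In that design, native viral Gag codons can hold back production of the entire fusion, and recoding that segment for the human producer cells can improve loading and editing.

Your recipients make the editor themselves, from a separate reading frame. No Gag is translated with it, so that bottleneck cannot arise, and there is no reason to alter the helper. The three good sites also show that the cells contain active enzyme.

The ordinary explanation fits well. This editor works best at roughly positions 4 to 8, counting from the end farthest from the PAM, and its APOBEC1-type deaminase disfavors a C preceded by G. Your target has a poor neighbor and sits at the window's edge. Look for a guide that places it at position 5 or 6, and test that beside the old guide and one successful control. If no suitable PAM exists, try an editor that better tolerates that context.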